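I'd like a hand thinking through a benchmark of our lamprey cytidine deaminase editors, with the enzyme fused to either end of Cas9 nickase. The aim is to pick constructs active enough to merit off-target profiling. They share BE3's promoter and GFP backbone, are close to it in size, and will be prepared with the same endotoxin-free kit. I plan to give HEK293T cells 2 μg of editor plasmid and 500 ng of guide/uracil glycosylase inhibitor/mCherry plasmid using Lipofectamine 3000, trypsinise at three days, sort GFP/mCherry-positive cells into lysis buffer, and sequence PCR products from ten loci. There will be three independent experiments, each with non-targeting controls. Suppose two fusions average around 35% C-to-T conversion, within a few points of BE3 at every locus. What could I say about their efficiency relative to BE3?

Your readout is editing among cells that received both plasmids, so the thing to consider is whether sorting could favour the fusions over BE3. It will raise the percentages above those in an unsorted culture, because it removes untransfected cells. To distort the comparison, though, it would have to rescue the fusions from much poorer delivery. With the same promoter and GFP backbone, similar sizes, and the same DNA preparation and dose, there is little reason for delivery to differ. Applying the same gates enriches all the constructs alike, and a fusion that deaminates poorly will still edit poorly in the sorted cells.

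The rest of the design supports a direct comparison. The guide and glycosylase inhibitor come from a shared plasmid, and the non-targeting controls establish the background from PCR and sequencing, which should be far below 35%. Agreement at each of ten loci across three independent experiments also means that the average is not being carried by one favourable site or one good transfection. Gaps of a few points are about what you would expect between replicates, so I would not use them to rank the constructs.

You could say that both fusions edit about as efficiently as BE3 at these ten loci, averaging roughly 35% C-to-T conversion in co-transfected HEK293T cells at three days. Both are active enough to take forward to off-target profiling.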